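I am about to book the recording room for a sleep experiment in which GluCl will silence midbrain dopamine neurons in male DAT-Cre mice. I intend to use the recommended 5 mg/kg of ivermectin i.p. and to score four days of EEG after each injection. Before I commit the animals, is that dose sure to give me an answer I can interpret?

It is the right starting dose. At 10 mg/kg, ivermectin itself adds wakefulness and reduces NREM and REM sleep. At 5, mice with both subunits show a silencing effect, while β-only mice, lacking a working channel, show no detectable change over 48 hours. That reassurance covers only half my window, though. I need controls whose confidence intervals exclude a shift as large as my effect on the later days too. I will book four-day vehicle and ivermectin sessions for β-only mice as well, and subtract their change from the experimental group's.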